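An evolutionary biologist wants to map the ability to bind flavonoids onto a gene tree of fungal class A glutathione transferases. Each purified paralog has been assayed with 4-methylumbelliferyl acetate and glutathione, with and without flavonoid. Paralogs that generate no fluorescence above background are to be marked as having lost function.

Fluorescence in these wells comes from background ester breakdown plus enzymatic cleavage, which can proceed slowly without glutathione. Since glutathione quickens some paralogs and hides others, the tree could acquire false losses. Reassay at 2 µM protein for an hour with zero and 5 mM glutathione, pairing each mixture with a protein-free counterpart. Record activity whenever either initial slope clearly beats its counterpart. Map binding from flavonoid inhibition of the glutathione-free reaction, after checking product standards for quenching. Where that reaction is undetectable, mark binding as unknown.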